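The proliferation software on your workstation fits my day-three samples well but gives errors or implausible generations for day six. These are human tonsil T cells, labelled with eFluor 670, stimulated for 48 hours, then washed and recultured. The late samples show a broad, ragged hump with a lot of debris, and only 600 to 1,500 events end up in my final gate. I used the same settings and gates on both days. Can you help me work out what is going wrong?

Most likely, many cells have died by day six, leaving too few clean events to fit. Washing removes their IL-2, and 600 to 1,500 events spread across several generations will look ragged. I'd check these in order:

- Death after washout would show as poor viability and falling live counts. Reculture at about 0.5 million per mL with 20 to 50 U/mL IL-2, refreshed every two days. If driving extra division would spoil your experiment, try 1 to 5 ng/mL IL-7 instead.
- Your day-three gate may miss cells that shrink as they rest. Widen the scatter gate on your existing files and backgate live CD3-positive singlets, if you have those stains. This takes minutes and may rescue the data.
- The dye may have reached background, and eFluor 670 often loses peak definition after several divisions. Overlay unlabelled, stimulated day-six cells. If they overlap the hump, harvest earlier or switch to CellTrace Violet.

Next time, compare cultures with and without IL-2 on days four, five and six, include a viability dye and collect at least 10,000 live T cells. Fix generation zero using labelled, unstimulated cells from the same day, because the dye fades even without division.

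If the existing files still show no peaks, report the percentage of dye-low cells as approximate and leave out generation numbers.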